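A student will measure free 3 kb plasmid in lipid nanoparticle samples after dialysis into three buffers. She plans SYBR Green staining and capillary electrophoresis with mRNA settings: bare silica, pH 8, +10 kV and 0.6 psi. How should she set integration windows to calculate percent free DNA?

Model answer: A time window identifies a species only if nothing else arrives within it. Coincident signals are otherwise credited to whichever was expected, as when a spinal cord resonance that is probably mostly glycine is labelled myo-inositol by brain convention.

Here stained particles overlap free plasmid, although they resolve from free mRNA. Any window around the plasmid peak therefore overstates free DNA.

She must first change the separation, suppressing electroosmotic flow with a neutral coating and applying −10 kV with 0.6 psi. Free DNA then comes well before the particles, and a plasmid spike locates its window. Because enclosed DNA stains weakly, she should avoid area percentages. Instead, she should calibrate intact and propanol-disrupted aliquots against matrix-matched standards, correct for dilution, and calculate 100 × free/total concentration.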